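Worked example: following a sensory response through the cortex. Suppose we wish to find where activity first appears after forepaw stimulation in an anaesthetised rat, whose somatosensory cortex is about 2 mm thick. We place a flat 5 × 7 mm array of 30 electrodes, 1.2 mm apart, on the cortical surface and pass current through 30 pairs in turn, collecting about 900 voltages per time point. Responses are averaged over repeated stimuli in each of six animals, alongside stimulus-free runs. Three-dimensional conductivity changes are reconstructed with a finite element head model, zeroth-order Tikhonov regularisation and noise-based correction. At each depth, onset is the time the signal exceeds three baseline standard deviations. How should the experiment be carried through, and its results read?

I first ask what the preparation does to the cortex. Anaesthetic slows responses, exposure cools the tissue, the array can compress vessels, and moistening saline shunts current. These could shift latency or amplitude, but are unlikely to reverse the activation order in a warm, lightly covered cortex without pooled fluid. The measuring current can also stimulate, so I would use tens of microamps and confirm that it leaves evoked potentials unchanged.

My larger concern is depth. Sensitivity falls away from the electrodes, and Tikhonov regularisation alone pulls changes towards the surface. However, noise-based correction divides each voxel by its reconstructed noise, which is attenuated at depth too, removing much of that bias. The expected source, roughly 0.6–1 mm down, is also within one electrode spacing, where sensitivity remains useful. Moving it to the surface would take an error of nearly a millimetre, whereas I would estimate a few hundred micrometres. That blurs neighbouring layers but should preserve the broad position, which simulated sources in the same model can check.

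I would centre the array on contralateral forepaw cortex, average stimulus-locked responses for each current pair, and process stimulus-free runs identically to establish how long a threshold crossing must persist. I expect activity to appear first at middle depth, roughly 7–12 ms after stimulation, then extend upwards, downwards and sideways over several milliseconds. That is consistent with thalamic input around layer IV. I would report onset as a depth band, without interpreting tiny delays between adjacent voxels, since they share signal and stronger responses cross threshold sooner.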